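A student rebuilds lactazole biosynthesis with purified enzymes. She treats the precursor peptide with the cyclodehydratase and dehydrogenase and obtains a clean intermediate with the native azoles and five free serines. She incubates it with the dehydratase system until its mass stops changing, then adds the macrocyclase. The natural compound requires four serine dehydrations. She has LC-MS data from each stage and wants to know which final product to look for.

**1. Why not simply search for the native mass?**

That usual choice assumes that correct azoles guarantee correct dehydration. However, the normally spared serine is only slow to react. With no macrocyclase present, all five serines lose water, so her main product should be 18 Da too light, with native lactazole minor.

**2. How can she check?**

The linear intermediate should have lost about 90 Da during dehydration (5 × 18.011), against 72 Da for the native pattern. Subtracting the leader amide and another 18.011 Da from its neutral mass gives the macrocycle mass. She should extract doubly charged ions at m/z 692.20, 701.20 (native) and 710.21 with 0.1 m/z windows, then locate the extra dehydration by MS/MS.

**3. What would other schedules give?**

Adding dehydratase and macrocyclase together after the azoles gives mainly a product 18 Da too heavy, probably because the ring closes before one slow native site reacts. Mixing everything at the start gives native lactazole. The kinetic explanation is inferred from one pathway, so compare all three schedules in any other.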